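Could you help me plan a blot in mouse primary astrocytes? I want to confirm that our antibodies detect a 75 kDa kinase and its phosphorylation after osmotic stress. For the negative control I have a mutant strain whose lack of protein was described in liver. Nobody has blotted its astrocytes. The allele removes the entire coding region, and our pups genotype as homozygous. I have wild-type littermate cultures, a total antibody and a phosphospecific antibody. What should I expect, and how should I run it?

A hasty reading of any band in your mutant lanes as leftover kinase would be wrong. Expect those lanes to be blank, with or without stress.

A published absence can fail to carry over to another cell type when the allele merely weakens a splice site. The coding exons survive in such mutants, so some cells may still assemble a usable message, and you would need to test them beside a validated deletion. Your animals lack the whole coding region on both chromosomes. No change in splicing can restore it, so use them as an ordinary negative control.

1. Grow wild-type and mutant astrocytes to similar density, keeping cultures from different pups separate.

2. Stress half the dishes of each genotype, and give the rest a matching change of normal medium.

3. Lyse directly in denaturing buffer to preserve phosphorylation.

4. Load equal amounts of the four samples on each of two gels, transfer, and confirm even loading with a total protein stain.

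5. Probe one membrane with each antibody. Separate membranes prevent the first antibody from obstructing the second.

6. Look for a total band near 75 kDa in both wild-type lanes, and for a phosphorylated band that strengthens if the stress activates the kinase. Both should be missing from the mutant.

7. Normalize each wild-type band to its lane's loading, then divide the phosphorylated signal by the total signal to compare treatments. Repeat with independent cultures.

If a band does appear in the mutant, it points to cross-reactivity, provided that the samples were not mixed up and nothing spilled between wells. You do not need another mutant strain before starting.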